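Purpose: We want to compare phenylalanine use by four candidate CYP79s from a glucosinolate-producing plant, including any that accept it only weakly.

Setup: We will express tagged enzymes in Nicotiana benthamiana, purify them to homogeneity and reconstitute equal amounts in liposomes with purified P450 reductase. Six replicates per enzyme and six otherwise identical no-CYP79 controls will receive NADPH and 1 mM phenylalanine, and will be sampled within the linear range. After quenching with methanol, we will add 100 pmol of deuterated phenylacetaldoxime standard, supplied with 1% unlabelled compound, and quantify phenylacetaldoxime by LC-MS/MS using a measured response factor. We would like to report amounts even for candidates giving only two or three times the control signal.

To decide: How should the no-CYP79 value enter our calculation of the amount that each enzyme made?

Our internal standard brings about 1 pmol of unlabelled phenylacetaldoxime into every tube, and the instrument cannot distinguish that from enzyme product. This hardly matters for a strong candidate. For one giving two or three times the control signal, however, background makes up a half or a third of the measurement. Because every tube receives the same spike, that contribution is additive, and dividing by the control would give a number that depends on the purity of our standard.

Subtraction works if the controls contain the same background as the reactions. In leaves or crude microsomes we might doubt that, since host enzymes could make or consume the oxime and expression could change their activity. Our proteins are purified to homogeneity, which should remove that difficulty. Any oxime arriving with the phenylalanine, or formed through reductase and NADPH chemistry, should also appear in the otherwise identical controls. Differences in recovery and ionization are largely corrected by the deuterated standard, and sampling within the linear range deals with substrate depletion.

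A signal only twice the control is not necessarily too small to quantify. What limits us is the scatter of the background, and an impurity delivered within the standard itself should give a very steady ratio. Six controls let us measure that scatter directly.

We will therefore convert each unlabelled to deuterated peak area ratio into picomoles using the response factor, then subtract the mean no-CYP79 amount from each reaction. That already removes the standard's impurity, so it needs no separate correction. If the controls read 1 pmol and a candidate reads 3 pmol, the enzyme made 2 pmol. We will report each difference with a confidence interval that includes the variance of both groups, giving an upper limit where the interval includes zero. We are confident that ordinary blank subtraction is right for this design.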